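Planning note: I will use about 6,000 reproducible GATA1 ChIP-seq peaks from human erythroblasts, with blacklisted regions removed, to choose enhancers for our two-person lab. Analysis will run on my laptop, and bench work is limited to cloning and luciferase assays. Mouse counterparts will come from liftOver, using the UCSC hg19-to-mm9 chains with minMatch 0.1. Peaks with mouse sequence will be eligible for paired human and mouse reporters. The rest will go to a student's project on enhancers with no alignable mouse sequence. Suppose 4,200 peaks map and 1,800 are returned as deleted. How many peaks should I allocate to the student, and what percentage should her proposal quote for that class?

The arithmetic gives 1,800 of 6,000, or 30%. Whether that is the student's class depends on what a deleted result establishes.

Artefactual peaks should be a minor problem, given reproducibility and blacklist filtering. The minMatch threshold is already permissive, so excessive stringency there is not the explanation. The peaks must be in hg19 coordinates, but 70% mapping is well above the roughly 40% of the human genome that aligns to mouse, which argues against a build mismatch. Although mm9 is old, it is a largely finished assembly, so missing sequence should account for few cases.

The remaining issue is that liftOver performs no alignment. It looks up coordinates in precomputed chains, built with genome-wide scoring thresholds and then filtered. Deleted means that those chains supply no counterpart. A short, diverged enhancer can be missed by that process yet align detectably when the search is confined to the corresponding mouse interval, and rearranged or duplicated sequence can be lost in filtering. Lowering minMatch cannot recover an alignment absent from the file.

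Many of the 1,800 will truly lack counterparts, including those in primate-specific insertions. However, some missed counterparts are likely, and their number cannot be inferred from these counts. This matters because absence is the premise of the student's project. She could spend months cloning supposedly unalignable enhancers that have mouse orthologues, and luciferase assays on the human fragments would never reveal it.

A direct test fits on a laptop. For each deleted peak, lift the nearest mappable flanks, extract the intervening mouse sequence, and run a sensitive local alignment with repeats handled carefully, setting the threshold from unrelated intervals of similar length. Peaks with convincing matches join the paired reporter pool, while those without a usable interval remain unresolved.

Allocating all 1,800 would risk overstating the class and misassigning her targets. She should receive the N peaks that still lack a match after this search, and quote 100 × N/6,000 percent as having no detectable mouse alignment. Until then, 30% is only an approximate upper bound.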